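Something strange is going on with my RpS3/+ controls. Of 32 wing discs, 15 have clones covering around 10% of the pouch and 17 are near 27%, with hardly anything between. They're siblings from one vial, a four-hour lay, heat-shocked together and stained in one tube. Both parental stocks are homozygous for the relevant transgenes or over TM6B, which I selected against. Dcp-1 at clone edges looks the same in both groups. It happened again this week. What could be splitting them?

My bet is sex, with males at 10% and females at 27%. A 15 to 17 split among siblings looks like something segregating one to one, and the X and Y still do that however homozygous the stocks are. Minute clones tend to cover much less of the pouch in males, with similar death at their edges, which fits your Dcp-1. The reason isn't known and may be a difference in growth, so it needn't mean that competition is stronger in males.

Next time, sex larvae from one vial before dissecting and stain them in separate tubes. Male gonads are obvious as large, clear ovals in the fat body about two thirds of the way back. If coverage follows sex, use one sex throughout or analyse them separately, with same-sex controls in every heat shock, and keep scoring edge death alongside coverage.

Dosage of an X-linked hs-FLP is an unlikely explanation, since the gap also occurs with autosomal FLP and neutral clones don't normally show it. To check induction in your stocks, make neutral clones or take some larvae at 24 hours after heat shock. If early clone number already differs, induction is contributing. If the sexes start equal and diverge, it's growth or elimination. Meanwhile, check your existing stacks for whether the 27% group has more clones or bigger ones, bearing in mind that they merge.

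If both sexes show both classes, the next suspect is an autosomal difference in one parent, such as an unnoticed floating balancer, an extra insertion or a background modifier. Set up six to eight single-pair crosses and score the families separately. Some giving only one class would point to this, and you can rederive the stock from a single chromosome. It's also worth letting some selected larvae eclose to check for Humeral and other balancer markers, since TM6B doesn't always carry Tubby and it can be misread. Timing and staining are unlikely to give such a clean split twice.

Don't pool the two groups, and revisit any knockdown comparisons made with unsexed larvae. With classes at 10% and 27%, a female-rich sample could look like a rescue, and a male-rich one could hide a rescue or look like enhancement.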